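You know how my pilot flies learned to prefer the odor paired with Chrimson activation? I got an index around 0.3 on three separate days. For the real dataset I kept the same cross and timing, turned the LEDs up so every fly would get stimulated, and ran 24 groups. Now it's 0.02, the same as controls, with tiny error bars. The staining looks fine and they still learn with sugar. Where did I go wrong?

My best bet is turning up the LEDs. Chrimson effects can peak at modest intensities, and three good pilot days make a fluke unlikely. I'd consider these causes, in order:

1. You overdrove the neurons. Strong activation can cause depolarization block or recruit weakly expressing cells with opposing effects. Returning to the pilot intensity should fix either.
2. The brighter light or its heat is unpleasant and cancels the reward. This is less likely with controls near zero, but measure the floor temperature during training and dim or pulse the light if it rises more than a degree or so.
3. The retinal was degraded or missing, which would leave staining and sugar learning intact. Feed fresh 0.4 mM all-trans-retinal for three days in darkness.

To separate these, split one freshly fed cohort across half the pilot intensity, the pilot intensity, an intermediate setting and the new one. Run four to six reciprocal pairs each, interleaved with controls. Measure irradiance at the floor throughout a training pulse, since an overloaded supply can cut out.

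If learning returns at lower power, collect the dataset there, using a diffuser if coverage is uneven. If nothing works, check light and odor synchrony and reset the cross from verified stocks. Keep the 24 groups, which may be the top of your dose response curve.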